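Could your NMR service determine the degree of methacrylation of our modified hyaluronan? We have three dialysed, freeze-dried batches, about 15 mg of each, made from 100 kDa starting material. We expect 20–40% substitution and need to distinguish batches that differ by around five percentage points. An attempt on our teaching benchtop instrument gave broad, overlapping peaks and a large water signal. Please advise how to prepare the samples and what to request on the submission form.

Yes, proton NMR at 500 MHz or above is suitable, and 15 mg per batch is enough. Resolving five percentage points is realistic with identical preparation and processing, though close enough to the limit to warrant duplicates. Your broad peaks probably reflect viscosity, with the low field worsening the overlap.

Prepare two tubes per batch, each with 4–5 mg in 0.7 mL of D2O. To reduce the water signal, first dissolve in D2O and freeze-dry, then redissolve in fresh D2O overnight, refrigerated and protected from light. Submit clear, bubble-free solutions in 5 mm tubes. Persistent gel particles suggest crosslinking, which would bias the result.

On the form, give the molecular weight and expected substitution, and request:

- Quantitative proton spectra at about 50 °C, which sharpens the lines and moves water away from the vinyl signals.
- A relaxation delay of at least five times the longest T1, with 10–15 seconds as a starting point.
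- Around 128 scans, or enough for a vinyl signal-to-noise ratio above 100.
- No water suppression if possible, since it can distort nearby integrals.
- Consistent phasing, baseline correction and integration limits, with the raw data supplied.

The vinyl signals near 5.7 and 6.1 ppm each represent one proton per methacrylate. The methacrylate methyl near 1.9 ppm overlaps the hyaluronan acetyl near 2.0 ppm, so integrate those together. If that combined area is M and the summed vinyl area is V, percentage substitution per disaccharide is 100 × 1.5V / (M − 1.5V).

Ask for one tube to be checked first. Sharp additional vinyl peaks, typically near 5.3 and 5.65 ppm, indicate free methacrylate and call for further dialysis, against saline and then water. If the polymer peaks remain too broad, halve the concentration or digest with a little hyaluronidase, treating all batches alike.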